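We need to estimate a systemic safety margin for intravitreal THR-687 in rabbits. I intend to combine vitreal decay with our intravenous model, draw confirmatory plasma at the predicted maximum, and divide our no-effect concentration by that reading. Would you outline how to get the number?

Locate the peak first. Direct transfer into blood predicts two hours, but rabbit THR-687 concentrations top out around 12–24 hours, so your reading would overstate the margin.

Simulate direct and slow entry, then check with a one-dose pilot, as timing is not uniform across labs or drugs. Sample closely from the first hour through three vitreal half-lives, tapering off at six. Keep the direct model if its shape matches, and fit a transit compartment between vitreous and plasma if the peak is later. Calculate your margin using the measured maximum.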